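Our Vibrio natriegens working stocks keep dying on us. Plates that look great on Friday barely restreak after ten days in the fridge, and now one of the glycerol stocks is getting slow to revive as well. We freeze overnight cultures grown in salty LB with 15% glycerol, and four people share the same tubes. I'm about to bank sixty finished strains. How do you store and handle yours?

Keep Vibrio natriegens out of the fridge, because it survives poorly at 4°C. The slow glycerol stock is most likely suffering from repeated warming, and freezing spent overnight cultures may add to that. I would bank the strains this way:

1. Grow a fresh, verified colony in salty LB to late exponential phase, which takes only a few hours, keeping selection for any plasmids.
2. Resuspend in fresh salty medium with 20% glycerol and freeze promptly at -80°C.
3. Make two master vials per strain, ideally in separate freezers, plus working aliquots for each person.
4. Scrape working stocks on dry ice without thawing them, and streak onto prewarmed salty plates.
5. Keep plates sealed at room temperature and replace them weekly from the freezer.

Rescue the slow stock now, streaking it beside an untouched vial if you have one. If only the shared tube struggles, handling is the cause. If both do, check the freezer temperature and medium. Plates spread with catalase or supplemented with 0.1% sodium pyruvate can help, since cold-stressed cells are sensitive to peroxide. Confirm the genotype and growth rate before rebanking it.

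Trial the procedure on two or three strains, then freeze the rest in batches of about twelve so that none overgrow while you work.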